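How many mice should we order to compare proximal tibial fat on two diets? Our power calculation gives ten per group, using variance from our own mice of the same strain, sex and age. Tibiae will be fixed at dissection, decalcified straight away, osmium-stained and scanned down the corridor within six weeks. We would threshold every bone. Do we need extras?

Best answer: Natural variability in proximal fat is the usual concern, but your calculation already uses variance from matching animals. The other issue is that thresholding every specimen assumes each has retained its contents, since anything lost reads as natural scarcity. Tibiae stored for years and flown can rupture proximally and lose marrow, lowering proximal and total fat while distal staining stays convincing. Such collections need their cortices scored and regional values compared, and only intact bones count towards the proximal sample size.

Neither storage nor flight is a proven cause, but your bones will experience neither. They will be processed promptly and scanned in the building, and this rupture isn't seen with routine handling. Order ten per group, plus your normal allowance for animal losses, and analyse every bone with one threshold from the growth plate to the tibia-fibula junction.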